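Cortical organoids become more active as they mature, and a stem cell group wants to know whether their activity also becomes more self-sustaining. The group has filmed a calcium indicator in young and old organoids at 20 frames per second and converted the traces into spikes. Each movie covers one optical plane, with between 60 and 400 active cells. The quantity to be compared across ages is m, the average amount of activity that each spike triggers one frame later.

A calcium movie follows the same cells throughout and pools their spikes within each frame. Branching makes the regression slope of activity at lag k decay as m^k. Missing spikes at random only rescales this to b·m^k, leaving m intact. Fixed cells combined with slow frames violate that assumption, and m can fall, severely below roughly 100 cells. Cell yield can therefore mimic maturation. Refit random subsets of increasing size, find where m levels off in your own data, and compare organoids at that single count, averaging repeated draws and excluding those with too few cells.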